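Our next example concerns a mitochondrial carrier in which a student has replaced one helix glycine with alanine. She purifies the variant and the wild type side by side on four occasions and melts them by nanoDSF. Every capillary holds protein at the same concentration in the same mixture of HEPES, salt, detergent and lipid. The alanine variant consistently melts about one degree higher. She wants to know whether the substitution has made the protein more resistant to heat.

Subtract the wild-type melting temperature from the variant's within each pair, and report the mean difference with its confidence interval. You may remember that free glycine or alanine, added at 10 mM, can lift a carrier's melting point by up to about a degree without being its substrate. That is why hits in a substrate screen need checking on carriers with unrelated substrates. Here, though, the alanine is part of the protein chain, and the solutions are identical. If her interval excludes zero, she can conclude that the variant is modestly more thermostable in this buffer.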